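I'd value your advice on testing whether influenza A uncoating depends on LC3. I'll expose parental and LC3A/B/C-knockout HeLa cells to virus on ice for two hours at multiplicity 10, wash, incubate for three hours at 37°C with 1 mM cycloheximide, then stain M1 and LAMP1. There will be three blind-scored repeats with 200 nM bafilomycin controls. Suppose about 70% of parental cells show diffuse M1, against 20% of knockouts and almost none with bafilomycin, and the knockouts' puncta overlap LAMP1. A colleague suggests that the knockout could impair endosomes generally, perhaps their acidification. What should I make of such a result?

If I imagine this conclusion turning out wrong despite good controls, where would the error have entered? Bafilomycin shows that M1 dispersal needs acidification, but it says nothing about the pH of knockout endosomes. Virus that never fused would leave M1 puncta overlapping LAMP1, just as virus stalled during uncoating could. So your colleague has identified something the controls can't see.

How bad would that defect have to be? Influenza fuses at roughly pH 5 to 6, depending on strain, and late endosomes and lysosomes reach about 4.5 to 5.5. With many particles per cell and three hours available, a fall from 70% to 20% would probably need a substantial failure of acidification or delivery. I don't expect that from losing LC3A, B and C. The proton pump doesn't need them to work, and the GABARAP proteins remain, supporting much of the family's role in autophagy and lysosomal fusion. The LAMP1 overlap also suggests that virus binds, enters and reaches late compartments. A general endosomal failure is therefore possible but unlikely.

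The other place I'd look is the history of the line. A knockout clone can differ from its parent for unrelated reasons, and repeating the experiment wouldn't reveal that. Such a difference would have to remove about 70% of the response while still allowing delivery to late endosomes, so I consider it less likely than the intended deletion. Re-expressing LC3 would settle it.

I'd take the result as good evidence that efficient uncoating, as measured by M1 dispersal, depends on LC3, with the block at or around the late endosome. The remaining 20% suggests that the requirement is partial. I'd run the experiment as planned, adding rescue and a fusion assay with lipid-dye-labelled virus if you later want to claim that LC3 acts specifically after fusion.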